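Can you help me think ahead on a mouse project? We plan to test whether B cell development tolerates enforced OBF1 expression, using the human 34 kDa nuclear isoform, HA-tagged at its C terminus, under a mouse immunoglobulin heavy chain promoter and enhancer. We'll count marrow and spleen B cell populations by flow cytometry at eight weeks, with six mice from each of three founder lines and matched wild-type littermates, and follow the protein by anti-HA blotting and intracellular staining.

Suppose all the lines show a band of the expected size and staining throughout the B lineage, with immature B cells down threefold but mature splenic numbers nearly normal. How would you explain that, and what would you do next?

OBF1 is a coactivator that binds Oct1 or Oct2 on octamer DNA through its N terminus and activates transcription through its C-terminal region. Heavy chain control elements switch it on early in the B lineage, when endogenous levels are relatively low. The tag sits next to the activation region, so could it disable the protein? That is unlikely, because HA adds only nine residues, activation regions are generally flexible and tolerate short extensions, and the Oct-binding end is untouched. An inert protein would also be unlikely to give the same deficit in three independent lines, whose agreement argues against insertion effects too.

I would conclude that enforced OBF1 expression impairs the production or survival of immature B cells, while the periphery compensates. Marrow normally makes more B cells than the mature pool can accept. Mature cells live for weeks to months, and their numbers depend largely on BAFF, so a greater share of newcomers survives when fewer arrive. A threefold drop is therefore compatible with a nearly full spleen at eight weeks.

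Next, locate the bottleneck with absolute counts of pre-pro-B, pro-B, large and small pre-B, immature and transitional cells. Use EdU or BrdU labelling and active caspase-3 staining to separate reduced production from increased death. Then make 50:50 marrow chimeras with congenically marked wild-type cells. If the defect is cell-intrinsic, transgenic cells should lose ground at the affected stage and remain under-represented in the spleen.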